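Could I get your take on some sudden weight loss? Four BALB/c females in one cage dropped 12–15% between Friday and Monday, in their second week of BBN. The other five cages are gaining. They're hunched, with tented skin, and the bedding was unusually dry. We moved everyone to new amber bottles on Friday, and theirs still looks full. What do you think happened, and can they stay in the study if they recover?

They almost certainly couldn't get water over the weekend. A full bottle, dry bedding and tented skin in just one cage point to an airlocked sipper, a stuck ball, or a new bottle sitting too high to reach. BBN toxicity or taste aversion should have affected the other cages too.

Give them a working bottle of plain water now, with gel and moistened chow on the floor, and call the vet. Typical treatment is 0.5 to 1 mL of warmed saline subcutaneously, with gentle warmth under half the cage. Then tap the suspect sipper with a gloved finger over BBN waste. If it flows, check its reach in the cage.

They should look brighter within a day and regain most of the weight in two or three. Weigh them daily. Any mouse that won't drink, keeps declining or reaches your humane endpoint should be euthanized, with the kidneys examined.

Those that recover fully can reasonably stay, with the vet's agreement, since a few missed days are a small part of months of exposure. Restart BBN once weight and hydration are normal, report the incident, and decide now to analyze the results with and without that cage.

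Check the other new bottles today. In future, confirm a drop at every sipper and change bottles early in the week, so failures are caught the next morning.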